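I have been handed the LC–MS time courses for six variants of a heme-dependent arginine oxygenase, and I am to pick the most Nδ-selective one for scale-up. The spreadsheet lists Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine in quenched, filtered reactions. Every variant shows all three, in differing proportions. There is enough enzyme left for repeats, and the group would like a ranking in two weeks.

Ordinarily I would rank by the ratio of Nδ to Nω isomer, but that credits the enzyme with making both. Dihydroxyarginine can lose a hydroxyl unaided, and losing the one on Nδ leaves the Nω isomer. A perfectly selective variant could rank last just because it makes the most dihydroxy product.

So I first need to see what these mixtures do without protein. I will repeat the reactions, quench, filter, add an internal standard and inject promptly after equal delays. Then I will leave those same filtrates at room temperature and reinject after several hours, a day and a week, distinguishing the isomers by MS/MS fragments verified with standards. Whatever grows as dihydroxyarginine (D) shrinks has a nonenzymatic source.

With calibrated concentrations, I can fit D(t) = D₀exp(−kt) and take f as isomer gained over D lost. Each isomer's breakdown contribution is about f·k·∫D dt across incubation and handling. Decay could differ before quenching, so I will call the ranking provisional if subtracting this changes the winner. Evidence for this route is thin, and a clear Nω excess could still mean poor selectivity.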